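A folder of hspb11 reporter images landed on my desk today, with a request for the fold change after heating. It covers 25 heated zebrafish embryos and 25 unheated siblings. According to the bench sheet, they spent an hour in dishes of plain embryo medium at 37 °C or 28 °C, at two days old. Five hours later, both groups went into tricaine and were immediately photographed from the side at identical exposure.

Seeing tricaine beside this reporter makes me check the timing. Mild warming appears to switch hspb11 fluorescence on through muscle hyperactivity, and anesthesia during the warm hour can abolish that response. Had these embryos been heated in the drug, a flat result would say little about their ability to respond.

They were heated in plain medium, however, and were free to move. Tricaine arrived five hours later, when the fluorescent protein had already had time to accumulate. Holding them still for a picture is the proper use of it, so the ordinary comparison stands.

I will outline the same trunk region in each image, including muscle and notochord, and subtract background. Then I will divide the mean of the heated embryos by the mean of their unheated siblings and report that ratio with a confidence interval and the individual values. Nothing about the anesthesia calls for a correction or a repeat. I will describe the result as the reporter's response to this heating regimen.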